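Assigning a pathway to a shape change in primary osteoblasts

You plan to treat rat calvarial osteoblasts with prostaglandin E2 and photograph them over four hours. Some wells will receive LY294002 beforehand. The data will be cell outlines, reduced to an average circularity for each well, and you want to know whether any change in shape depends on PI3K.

Each circularity value reflects everything the drug does to the cell, including its effects on proteins other than PI3K. Two drugs sold for the same kinase can therefore give opposite answers. In mature mouse IDG-SW3 osteocyte-like cells, LY294002 stops parathyroid hormone from causing elongation, while the more selective wortmannin does not. Your cells and stimulus differ, but a second inhibitor costs only a few wells, so include it on the first plate.

1. Choose a chemically unrelated partner for LY294002, such as wortmannin. List the off-targets of each at your working concentrations and look for overlap, since a shared one could make them agree for the wrong reason.

2. Titrate them in separate wells. One workable design takes LY294002 up to 25 µM and wortmannin up to 1 µM. Run each dose and a matched vehicle control with and without prostaglandin.

3. Replenish the wortmannin, which is unstable in medium. Handle the other wells in the same way.

4. Lyse parallel wells early and at four hours, and blot for phospho-Akt and total Akt. You need this to interpret the pictures, because a drug that has stopped suppressing the kinase is no longer testing it.

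5. If phospho-Akt persists or comes back, correct the dose or replenishment schedule and repeat before interpreting shape.

6. At doses that keep phospho-Akt down throughout, calculate the response as circularity with prostaglandin minus circularity without it. Compare the response under each drug with that under vehicle.

If both drugs block the response, report that the evidence supports a requirement for PI3K. If neither does, conclude that the shape change can proceed with PI3K suppressed. If only LY294002 blocks it, suspect an off-target and direct your next experiment at the candidates from step 1.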